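Glance at a normal half-maximal dose and you might call a topoisomerase sensitive to a drug that traps it on broken DNA. But "half-maximal" refers to that enzyme's own ceiling. A resistant variant can reach its halfway point on schedule while producing hardly any breaks.

Gene expression offers a related trap. Dividing RNA counts by each sample's total supposedly removes sequencing depth, yet genes that rise out of proportion stay linked to depth, and hence to each other. Both numbers conceal how their reference behaves.

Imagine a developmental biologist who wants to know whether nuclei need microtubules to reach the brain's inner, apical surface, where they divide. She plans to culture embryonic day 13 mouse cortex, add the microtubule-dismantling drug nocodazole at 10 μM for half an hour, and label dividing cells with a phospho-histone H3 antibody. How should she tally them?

Counting per length of surface would bring in another unexamined reference. Like the enzyme's ceiling, length can differ between the groups being compared. If it grows, she will see sparser divisions and infer that nuclei were held up.

Brief nocodazole can make the wall thinner and the surface 1.2–1.3 times as long, diluting the count by roughly 20%. Because laboratories report mixed results, she should check by tracing the surface between the same landmarks before and after treatment. Dividing the treated fold change by that in solvent-only controls gives an expansion factor. She should multiply treated density by it before saying anything about migration.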